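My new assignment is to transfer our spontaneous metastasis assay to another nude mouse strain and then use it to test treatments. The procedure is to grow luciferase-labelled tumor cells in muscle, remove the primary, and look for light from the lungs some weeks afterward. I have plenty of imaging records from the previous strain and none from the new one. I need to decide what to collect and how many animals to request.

Those records combine two things: how often tumors spread and how often the deposits grew large enough to see. A new host could preserve the first and nearly abolish the second. Extra mice would then give me only extra dark lungs, so I will plan around histology.

I will start with about ten untreated animals, preferably with the former strain in parallel, and operate at matched tumor volume, watching for slower growth. Every lung gets imaged, fixed and sectioned at even intervals for hematoxylin and eosin staining. I will log incidence, focus number and size, stain questionable cells for a human tumor marker, and cut deeper into negatives, increasing the sampling if I have missed anything.

The histological incidence will set my group sizes. For example, 50% against 20% calls for about 39 evaluable mice each, with 80% power at two-sided 5% significance.

Not every laboratory sees this strain effect, and the evidence is slim. Dividing my luminescent, histology-positive lungs by all histology-positive lungs will tell me whether imaging remains usable here.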